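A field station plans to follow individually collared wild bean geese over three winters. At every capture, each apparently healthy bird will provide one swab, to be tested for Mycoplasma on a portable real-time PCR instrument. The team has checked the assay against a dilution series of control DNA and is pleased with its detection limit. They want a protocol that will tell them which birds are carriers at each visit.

Start with what must happen for an amplification curve to appear. The bird must be a carrier, the swab must collect the organism, and the assay must detect its DNA. Ignoring false positives, the expected positive fraction is p × s × a, where p is carriage, s is the chance that a carrier's swab collects target, and a is the chance of detecting it once collected.

The dilution series speaks only to a. Anatomy largely sets s. Poultry experience suggests the throat, but goose mycoplasmas favour the cloaca and reproductive tract, even in thriving wild birds. Choosing the throat can reduce s roughly tenfold or more, so a persistent carrier could test negative every winter. The protocol therefore follows from making s large and then protecting a.

1. Sample the cloaca at every capture, gently turning a sterile synthetic swab against the lining about 1–2 cm inside the vent.
2. Follow customary storage practice by chilling it in PCR-compatible medium and freezing it that day at −20 °C or lower.
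3. Run a genus-specific 16S rRNA assay with an internal amplification control. A negative with a failed control is unresolved, because faeces can inhibit PCR.
4. Apply species assays to positives, giving M. anserisalpingitidis priority over M. anseris, M. anatis and M. cloacale.
5. Send unassigned positives for 16S sequencing, and a selection of M. anserisalpingitidis positives for partial rpoB sequencing.
6. For each visit, divide positive birds by birds tested, stating host species and swab site.

The difference in s rests on sparse evidence, mostly from dead birds, and may vary with season. Where permitted, take both swabs from a subset and compare cloaca-only with throat-only positives. Repeated detection in a bird still does not show that it is ill or infecting others.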